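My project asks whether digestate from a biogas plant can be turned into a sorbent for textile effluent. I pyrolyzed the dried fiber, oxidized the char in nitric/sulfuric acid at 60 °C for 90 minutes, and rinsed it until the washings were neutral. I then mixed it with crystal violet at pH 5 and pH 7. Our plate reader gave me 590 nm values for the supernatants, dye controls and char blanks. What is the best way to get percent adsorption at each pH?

Absorbance at one wavelength tracks concentration only while the dye has the same spectrum as in the standards. Char oxidized as hard as yours can keep releasing soluble matter after rinsing, and this appears to bind dye and red-shift it by around 35 nm. For a band 80–100 nm wide at half height, that alone would in theory cut the reading by about a third with nothing adsorbed. A char blank accounts for the leached color but misses its effect on the dye, so do not quote percentages yet.

The evidence is narrow, the binding is inferred, and some dyes may not shift. Test your own combination at both pH values.

1. Prepare an extract by shaking char in dye-free buffer at your assay's dose and duration, then spinning out the solid. A brown tint is an early warning.
2. Collect replicate spectra across the visible range for the extract, the assay supernatant and the dye control.
3. Take the extract's spectrum away from the supernatant's, and scale the result to the control's height. Peak position and shape must agree as closely as your replicates do. This matters most.
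4. For a supporting check, reasonable though unproven, make crystal violet standards in both extract and buffer. Any difference after blank correction reveals interference without the solid.
5. Where shape and response both hold, report 100 × (C0 − Cf)/C0, using the control concentration as C0 and the concentration left in the supernatant as Cf.
6. Where the band is displaced, describe the leaching and displacement, state that adsorption cannot be quantified this way, and omit that condition from your comparison. Do not switch to the new maximum, because bound and free dye may absorb unequally.

To get a value for a failed condition, validate another measurement, such as extracting the dye from the char. Alternatively, remake the char with no more than 30 minutes in the mixed acid at 60 °C or below, and repeat these checks.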